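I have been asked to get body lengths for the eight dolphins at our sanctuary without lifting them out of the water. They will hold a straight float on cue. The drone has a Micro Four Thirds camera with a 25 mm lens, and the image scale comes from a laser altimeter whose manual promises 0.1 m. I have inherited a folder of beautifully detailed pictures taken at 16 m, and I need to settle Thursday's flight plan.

Those close-ups tempt me, but any percentage error in height becomes the same percentage error in length. With tilt and faulty returns over water, I should budget for 0.3–0.4 m, whatever the manual promises. That is roughly 2% at 16 m, outweighing pixel and posture errors for straight animals. I will start at 45 m, expecting two to three times better precision and similar mean accuracy. The evidence behind that expectation is limited, so I will also photograph a measured float over separate hovers at both heights and compare the scatter.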